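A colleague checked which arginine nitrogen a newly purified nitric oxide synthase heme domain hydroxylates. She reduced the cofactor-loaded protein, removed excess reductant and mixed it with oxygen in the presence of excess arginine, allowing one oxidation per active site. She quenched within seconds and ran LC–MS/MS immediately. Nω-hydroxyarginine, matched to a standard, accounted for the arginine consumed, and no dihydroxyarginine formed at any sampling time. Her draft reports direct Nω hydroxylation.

Keep the assignment as she has written it. A monohydroxyarginine becomes suspect when the mixture has contained Nδ,Nω-dihydroxyarginine, which can decompose into singly hydroxylated forms without enzyme. In that case, one lets the protein-free sample stand and remeasures it to see what grows. Here each active site could oxidize only once, and no doubly hydroxylated product formed, so there was nothing to decompose into the observed isomer. The match to the standard supports the ordinary reading, which also agrees with known nitric oxide synthase chemistry. She can draw a solid arrow from arginine to Nω-hydroxyarginine.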